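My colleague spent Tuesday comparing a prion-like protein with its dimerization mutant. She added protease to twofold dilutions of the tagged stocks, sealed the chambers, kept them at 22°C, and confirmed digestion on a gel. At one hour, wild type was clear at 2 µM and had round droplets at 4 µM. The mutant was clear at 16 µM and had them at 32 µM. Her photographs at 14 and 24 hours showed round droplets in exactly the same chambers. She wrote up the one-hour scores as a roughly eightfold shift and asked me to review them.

Her reading holds. One-hour scores become misleading when a weakly interacting construct condenses long after its tag is removed, probably because nucleation is slow. Such samples can stay clear for 10–12 hours, making the mutant's threshold look too high. Had that happened here, more dilute chambers would have gained droplets overnight. Her boundaries were the same at one, 14 and 24 hours, so I went through the ordinary review.

First, each series must contain both clear and droplet-bearing samples. Hers do, so she has no reason to prepare more concentrated mutant.

Second, the tag must be removed and the concentrations must stay as pipetted. Her gel establishes cleavage, and she sealed the chambers at the outset and held their temperature steady.

Third, the proteins must be scored at the same time, and the objects must be droplets. She used one hour for both, and the objects were round, as opposed to fibrous or irregular.

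Fourth, each threshold belongs between the highest clear concentration and the lowest with droplets. That gives 2–4 µM for wild type and 16–32 µM for the mutant. Dividing the first positive concentrations gives 32/4, or eightfold. The dilution spacing allows anything from 16/4 to 32/2, or fourfold to sixteenfold, so she should print the brackets beside her estimate.

Finally, the legend should give the buffer, the temperature and the scoring time, and mention that the scores were unchanged at 24 hours. The values should be called apparent thresholds. To claim equilibrium she would need further evidence, such as a steady supernatant concentration that does not depend on total protein.

I approved the comparison with no further experiments. For these two constructs in this buffer and at this temperature, she can go on reading her replicates at one hour.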